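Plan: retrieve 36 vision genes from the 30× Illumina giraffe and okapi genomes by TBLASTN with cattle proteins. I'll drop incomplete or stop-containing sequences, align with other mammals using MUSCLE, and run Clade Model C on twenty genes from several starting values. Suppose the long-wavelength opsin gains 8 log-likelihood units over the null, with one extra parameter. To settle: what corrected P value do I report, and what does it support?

The likelihood ratio statistic is twice the gain, or 16. With the appropriate null, M2a_rel, the extra parameter lets one site class take a different dN/dS in the foreground. Equality is not a boundary value, so the ordinary chi-squared distribution with one degree of freedom applies, giving P of about 6.3 × 10⁻⁵. The correction should cover the twenty genes tested. Genes discarded before fitting add no tests, and neither do repeated starting values.

One concern is that sequencing or assembly errors could masquerade as lineage-specific substitutions, since a short branch carries few real changes. A gain of eight units would probably require several false amino acid changes. At 30× Illumina coverage, a rough consensus error rate of one in ten thousand bases or better predicts about 0.1 errors or fewer in an opsin coding sequence of some 1,100 bases. Even the halved coverage of this X-linked gene in a male would be unlikely to supply enough, and excluding incomplete or stop-containing sequences removes the worst assemblies.

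A related concern is a cluster of false differences from a misplaced TBLASTN exon boundary or a misalignment. However, cattle are close relatives, and this opsin is conserved in length and normally single-copy in ruminants, so retrieval and alignment should be straightforward. A look at the contributing codons is enough to confirm this.

The value to report is a Bonferroni-corrected P of about 0.0013 (2ΔlnL = 16, one degree of freedom, twenty tests). It supports divergent selective pressure on a class of long-wavelength opsin sites between the designated foreground and the other mammals. It does not by itself establish positive selection or altered colour vision, because relaxed constraint can also produce divergence. The fitted dN/dS values and the proportion of sites in that class should be reported alongside it.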